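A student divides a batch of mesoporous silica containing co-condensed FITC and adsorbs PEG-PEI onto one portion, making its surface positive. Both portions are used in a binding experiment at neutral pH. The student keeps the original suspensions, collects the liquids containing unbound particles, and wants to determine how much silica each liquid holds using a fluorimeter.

1. Most people would first compare the two liquids' fluorescence directly. Why would that mislead?

It assumes equal brightness. Positive charge might be expected to repel protons and brighten fluorescein, yet this coating can leave particles roughly 5 to 20 times dimmer. Unbound coated particles would be badly undercounted.

2. Can the student simply multiply the coated reading by 20?

No. The range is only thinly supported, and each formulation needs measuring. The student should read coated particles and identically washed bare particles at the same silica concentration and gain, then find R = (coated − blank)/(bare − blank).

3. Which procedure gives comparable concentrations?

The student makes standards from each original suspension in the experimental medium. Standards, blanks and unknowns are adjusted to 1 M NaOH and rocked overnight, which dissolves the silica and gives all the dye a common environment. After reading at about 490 nm excitation and 520 nm emission, the student calculates (signal − blank)/slope with the corresponding formulation's curve. The result includes any free label in the liquid.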